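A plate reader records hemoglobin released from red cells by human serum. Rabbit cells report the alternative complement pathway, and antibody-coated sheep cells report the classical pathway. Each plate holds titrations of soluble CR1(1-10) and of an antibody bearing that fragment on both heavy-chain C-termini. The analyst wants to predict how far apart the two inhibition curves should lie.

Lysis falls as CR1 engages convertases. If units act independently, each antibody supplies two, so R = IC50(monomer)/IC50(fusion) = 2, using moles of intact protein. Allowing a per-unit gain g gives R = 2g.

Alternative-pathway convertases form on clustered C3b, where one bound unit probably holds its partner near another C3b. This inferred avidity would explain g of roughly 3 to 6, giving R around 6 to 12. Classical convertases, built on C4b, show no comparable gain, leaving R near 2.

Calculate R separately for each pathway at matched serum dilution, and judge each against its own expectation.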